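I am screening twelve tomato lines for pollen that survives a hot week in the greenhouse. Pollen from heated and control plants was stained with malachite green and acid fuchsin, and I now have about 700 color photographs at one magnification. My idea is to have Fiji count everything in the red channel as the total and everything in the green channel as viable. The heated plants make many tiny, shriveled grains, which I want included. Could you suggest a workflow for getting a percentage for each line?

Give each channel its own minimum particle area. Your shriveled grains need a low minimum, but only in red, where the total is counted. In green, that setting could admit small fuchsin-stained blobs, probably expelled cytoplasm, which cling to the viable grains of some genotypes. They do not register in red, so they raise the percentage. One counted blob per five viable grains would make a line with 50% viability read 60%, which could pass for heat tolerance.

1. Look through raw photographs of every line, heated and control, for little balloons beside stained grains.
2. Split the channels and threshold red and green independently. Dilate, fill holes, erode, and run a watershed on each mask.
3. Classify some objects by eye in all twelve lines, and measure the areas of aborted grains, viable grains, and any blobs.
4. Put the red minimum below the smallest aborted grain. Put the green minimum just below the smallest viable grain in any line or treatment. Your shriveled grains will still be counted in red.
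5. Leave the maximum area generous and the circularity range wide, starting with 0.40–1.00.
6. Count about 1,000 grains per sample, at roughly 30–280 per photograph. Sum the counts, then calculate viability as 100 × green / red.
7. Overlay the outlines on the originals. Each green object should be a whole grain that was also counted in red.
8. Run green again at the low minimum and examine the extra objects, especially in lines whose scores shift most.
9. Compare automatic and hand counts line by line, because a good overall correlation can conceal one biased line.

If blobs and viable grains overlap in area, count by hand or test a rule requiring a red partner for every green object.

This procedure comes from grapevine, so the last three steps are your validation for tomato. To claim that the pollen can still germinate, you will need a germination assay.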